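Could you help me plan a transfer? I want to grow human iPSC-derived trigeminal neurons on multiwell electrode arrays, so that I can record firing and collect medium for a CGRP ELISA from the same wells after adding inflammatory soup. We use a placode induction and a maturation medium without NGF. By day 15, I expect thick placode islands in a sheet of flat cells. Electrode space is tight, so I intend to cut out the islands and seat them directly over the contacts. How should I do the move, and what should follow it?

Move the flat cells onto the arrays too. Placodes cut away from their surroundings largely lose CGRP soon afterward, even if they expressed it at day 15. You could end up recording from neurons that have very little peptide to release. Whether the flat cells direct peptidergic fate or simply support the neurons is unsettled, but keeping them works, and passaging itself does not cause the loss.

Here is the plan I would follow.

1. Coat the array wells with Matrigel. Coat some ordinary imaging wells as well, for staining.
2. On day 15, lift the entire culture with Accutase, islands and sheet together.
3. Count the suspension and seed 200,000 cells/cm², calculated for the area you actually cover. The day, enzyme and density are workable choices that have not been shown to be optimal.
4. Feed with medium containing N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Continue to at least day 55.
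5. Stain the imaging wells for CGRP and TUJ1 one to two weeks after seeding. Most neurons should retain CGRP. This check matters because the approach is established for only one induction protocol and one medium, although it holds across several healthy lines.
6. At maturity, apply soup or vehicle for 24 hours and collect the medium for ELISA. Give separate wells 80 mM KCl for four hours as a positive control. Soup can raise release about threefold. Keep forskolin equal throughout, since it stimulates release by itself.

Some electrodes will probably sit under non-neuronal cells. If that tempts you to use an antimitotic, first divide one differentiation into treated and untreated arms with the same dissociation, density, matrix and medium. Compare early staining and day 55 evoked release per neuron, and adopt the treatment only if both hold up. For this first run, seed everything and allow extra wells to make up for poorly covered electrodes.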